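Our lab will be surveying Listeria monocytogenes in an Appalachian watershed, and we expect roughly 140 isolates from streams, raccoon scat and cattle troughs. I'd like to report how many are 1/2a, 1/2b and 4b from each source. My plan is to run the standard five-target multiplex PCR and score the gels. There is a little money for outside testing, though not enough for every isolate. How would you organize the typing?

The usual approach reads prs plus LMOf2365_2059 alone as 1/2b, 3b or 7. Its flaw is that some 4b and 1/2a strains give exactly those bands, inflating the 1/2b count. They occur in United States surface water and wildlife, although their share of 1/2b profiles isn't established.

The immediate cause is known. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900, and the misread 1/2a strains lack lmo0737 and carry LMOf2365_2059. Gene loss and gain are a plausible history, but you needn't settle that to act. Since the PCR reports the genes correctly, repeats, repurification and in silico PCR all return the same error.

1. Run the multiplex and record profiles separately from serotypes. Read the ordinary 1/2a and full 4b patterns as usual.

2. Accept a 1/2b profile wherever independent typing puts the isolate in an established 1/2b clone, such as ST5.

3. Spend your money on the remaining 1/2b profiles, beginning with streams and scat. Either cluster their genomes with references of known serotype by core-genome multilocus sequence typing, ignoring the PCR-serogroup output, or use agglutination or ELISA with both O and H antisera. O separates 4b from 1/2b, and H separates 1/2a from 1/2b. Both routes correct the error. Sequencing can be costly, while agglutination is slow and can be hard to read.

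4. If you can't cover them all, serotype single-colony cultures of a sample from each source beside known 1/2a, 1/2b and 4b controls. Repeat the test if controls fail. This shows whether those isolates are misassigned, but not why.

5. If any types as 4b or 1/2a, use that result and confirm the rest. If none does, keep the PCR as a screen, remembering that a sample can miss uncommon clones.

6. In your table, give untested isolates their own row, headed "1/2b PCR profile, serotype unconfirmed."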